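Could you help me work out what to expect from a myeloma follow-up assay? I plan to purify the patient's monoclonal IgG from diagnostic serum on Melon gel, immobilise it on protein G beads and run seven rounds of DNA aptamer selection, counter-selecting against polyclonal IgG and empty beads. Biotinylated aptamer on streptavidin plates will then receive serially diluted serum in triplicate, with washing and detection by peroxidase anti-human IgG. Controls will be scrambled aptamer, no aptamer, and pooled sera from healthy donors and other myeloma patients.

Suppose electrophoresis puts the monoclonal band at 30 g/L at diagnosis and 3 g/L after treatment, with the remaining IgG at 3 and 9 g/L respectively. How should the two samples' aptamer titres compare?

If the titres proved misleading despite clean controls, the likeliest unseen step would be preparation of the target. Melon gel recovers total IgG, so the patient's own polyclonal antibodies enter the selection, and sera from other people cannot reveal an aptamer peculiar to them. An aptamer recognising all of this patient's IgG would report a fall from 33 to 12 g/L, less than threefold.

That outcome is unlikely here. The selection target is about 91% monoclonal, with the remainder divided among very many clones. Shared IgG features are removed by counter-selection and would show up in the pooled controls. To add even half again to the follow-up signal, cross-reacting antibody would have to reach 1.5 g/L at comparable affinity, a sixth of the remaining IgG, which is implausible for an idiotype-directed aptamer. Captured proteins other than IgG would generally be invisible to the conjugate.

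The fall in the monoclonal share of IgG, from 91% to 25%, could also matter if antibodies competed for a generic capture surface such as protein G. In this assay the aptamer does the capturing, so unrelated IgG washes away and the signal follows the absolute monoclonal concentration.

The post-treatment titre should therefore be about tenfold lower, or a little over three twofold dilution steps. For illustration, an endpoint of 1:100,000 would become about 1:10,000. The comparison should use the dilutions giving equal signal on the descending curves, since both samples may saturate the wells at low dilution.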